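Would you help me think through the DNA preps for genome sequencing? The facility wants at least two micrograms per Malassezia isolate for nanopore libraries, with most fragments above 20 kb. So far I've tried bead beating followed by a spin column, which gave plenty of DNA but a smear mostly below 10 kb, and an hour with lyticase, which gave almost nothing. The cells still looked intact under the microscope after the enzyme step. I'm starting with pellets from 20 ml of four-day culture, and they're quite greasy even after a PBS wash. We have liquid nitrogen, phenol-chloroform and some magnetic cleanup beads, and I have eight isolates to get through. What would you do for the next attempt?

I'd grind in liquid nitrogen, then do a gentle phenol-chloroform extraction. Bead beating and the column probably sheared your DNA, while Malassezia walls often resist lyticase. Try one isolate first, ideally from two or three days' growth, pooling 50 to 100 ml.

Wash twice in PBS with 0.1% Tween 80 to shift the grease, then once in water. Grind the drained pellet to fine powder in a chilled mortar, keeping it frozen. Tip it into 5 ml of 100 mM Tris pH 8, 50 mM EDTA, 250 mM NaCl and 1% SDS with 0.2 mg/ml proteinase K, and incubate for an hour at 55°C.

Extract with pH 8 phenol-chloroform until the interface is clean, then with chloroform, mixing by inversion and using wide-bore tips. Precipitate with 0.1 volume of 3 M sodium acetate and 0.7 volume of isopropanol, spooling if possible. Wash in 70% ethanol and dissolve overnight in 10 mM Tris. Treat with RNase A, then clean up with your beads at about 0.5 volumes, eluting slowly at 37°C.

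Aim for 4 to 5 micrograms by Qubit, as NanoDrop often overestimates, and check size by TapeStation or pulsed-field gel. If yield is low, check breakage under the microscope and grind longer. If short fragments persist, use a short-read eliminator kit, allowing for losing about half.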